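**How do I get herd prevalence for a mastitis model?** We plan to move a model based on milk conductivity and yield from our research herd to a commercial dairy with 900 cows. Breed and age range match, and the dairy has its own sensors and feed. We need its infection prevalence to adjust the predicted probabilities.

**Best answer.** Most people would worry about unfamiliar breeds or ages, but yours match.

The tempting shortcut, expectation-maximisation (EM) on unlabelled scores, freezes how infected and healthy animals look and fits only their ratio. Whatever is frozen incorrectly leaks into what is fitted. Force a pollutant uptake curve through zero, for instance, and an unmodelled early burst inflates its rate constant.

Here, sensors or feed could shift the scores, and I'd suspect EM of counting an upward shift as infection, inflating every cow's adjusted risk. For dengue models it tends to overestimate, and even averaging raw predictions, typically less biased, is undependable.

Measure prevalence with confirmed diagnoses instead. Culture milk from about 100 randomly chosen cows, ignoring their scores, for roughly ±10 percentage points. Add logit(measured prevalence) − logit(training prevalence) to each prediction's logit, then check calibration against culture results.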